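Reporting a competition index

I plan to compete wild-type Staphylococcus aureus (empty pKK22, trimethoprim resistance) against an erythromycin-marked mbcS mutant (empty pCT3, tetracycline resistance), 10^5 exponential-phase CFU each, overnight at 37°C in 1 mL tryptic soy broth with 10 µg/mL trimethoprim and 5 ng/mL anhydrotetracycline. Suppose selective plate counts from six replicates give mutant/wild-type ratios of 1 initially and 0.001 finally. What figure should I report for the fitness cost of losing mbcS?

A competition index measures the cost of a mutation only when the medium treats the strains equally in other respects. Trimethoprim blocks dihydrofolate reductase, and 10 µg/mL is a concentration used to select against susceptible S. aureus. Your wild type is protected by pKK22, whereas the mutant's erythromycin and tetracycline markers give it no protection.

The ordinary burden of different vectors might shift the ratio modestly, but here one vector determines which strain can grow. The wild type can expand from 10^5 to roughly 10^9 CFU while the mutant is inhibited, which is enough to explain the entire thousandfold drop even if losing mbcS costs nothing.

You should therefore report no fitness cost for mbcS from this experiment. The index is arithmetically 0.001, but it is confounded by trimethoprim selection. Repeat the competition with empty pKK22 in both strains, distinguishing the mutant by erythromycin resistance, or use plasmid-free strains without antibiotics in the broth.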